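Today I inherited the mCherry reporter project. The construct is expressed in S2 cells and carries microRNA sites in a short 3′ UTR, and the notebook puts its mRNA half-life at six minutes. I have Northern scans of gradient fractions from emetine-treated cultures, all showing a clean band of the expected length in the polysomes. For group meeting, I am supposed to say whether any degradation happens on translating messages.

A quick "no" would mistake poorly visible fragments for absent ones. These cultures were transcribing right up to harvest, so I would expect intact RNA to dominate wherever decay happens.

I need existing messages to start breaking down with nothing replacing them. I'll add actinomycin D (5 µg/mL) at minute zero, add emetine (100 µg/mL) to the same medium at minute six, and harvest at minute sixteen. I dislike giving up signal, but 2^(−t/half-life) says I'll still have about half the full-length RNA when emetine goes in. Waiting twenty-four minutes would leave a sixteenth.

After fractionation, I'll probe each end of the coding region. Shorter polysomal species with only the 3′ end would point to a nuclease trailing the ribosomes.

Six minutes is a thinly supported starting guess, so I'll also try three minutes and emetine alone, judging by fragment proportion and readability. I want an unchanged polysome trace after actinomycin D, a shift with harringtonine, and far fewer fragments with mutated sites. I won't calculate rates from enriched bands.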